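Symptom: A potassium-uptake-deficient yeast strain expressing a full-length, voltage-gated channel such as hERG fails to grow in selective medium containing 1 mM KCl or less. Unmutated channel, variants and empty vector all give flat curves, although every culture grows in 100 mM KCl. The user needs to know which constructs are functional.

Raise KCl to just below the concentration at which empty-vector cells begin to grow. For hERG, expect about 5–10 mM. A channel so poorly suited to uptake lowers the cell's potassium requirement only modestly, so at 1 mM even functional constructs look inactive. Grow unmutated channel and empty vector across 0–30 mM, with a 100 mM health control. Select where their growth rates differ most while empty vector remains nearly flat. If both grow, reduce the potassium. Rescue is not consistent across laboratories, so verify it in your strain and medium before scoring variants.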